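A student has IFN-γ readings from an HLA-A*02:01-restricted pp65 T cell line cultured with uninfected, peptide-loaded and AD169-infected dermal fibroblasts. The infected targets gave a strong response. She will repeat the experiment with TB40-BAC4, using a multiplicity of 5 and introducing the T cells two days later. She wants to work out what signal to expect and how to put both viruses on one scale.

Start by writing each reading as background plus a response to displayed peptide. Uninfected targets give the background, U. Peptide-loaded targets give P, the reading with ample peptide. An infected reading, I, therefore scales as R = (I − U) / (P − U).

Display depends on both antigen supply and surviving HLA. AD169 brings in abundant pp65, probably loading HLA-A2 before US11 begins destroying new heavy chains. Its signal can therefore reflect a head start that merely looks like resistance to US11.

Now reduce the supply and wait 48 hours. Display can drop below the T cells' threshold, so I approaches U and R approaches zero. Scaling down the AD169 reading misses that threshold. TB40-BAC4 can thus give background despite lacking US2, US3 and US6, even after IFN-γ pretreatment.

It follows that she should measure those supernatants undiluted and rerun all three original targets alongside.

This mechanism is inferred, and findings vary between laboratories. Engineered T cells added at infection can respond, so she should test timing, dose and effectors individually, using one virus stock.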